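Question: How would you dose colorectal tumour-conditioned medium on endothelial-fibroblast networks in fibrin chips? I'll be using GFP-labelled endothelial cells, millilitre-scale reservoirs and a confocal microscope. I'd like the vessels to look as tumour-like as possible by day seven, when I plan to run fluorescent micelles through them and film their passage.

Best answer: "As possible" suggests turning one input right up, but processes often deliver most at a middling setting, before side effects take over. Oversonicating bacteria, for instance, gives an extract that makes less protein, possibly because of released debris. Your equivalent of sonication energy is the conditioned fraction, and your most dramatic vessels may admit no micelles.

Go with one part conditioned to two parts fresh from 48 hours. Half or more boosts tumour markers further but deforms networks until flow is unreliable, though that evidence is qualitative and from one line. Stop supplemental VEGF and FGF at 24 hours, the schedule this dose is known on, and try keeping them in a few chips, since labs differ. Let day-seven perfusion with 70 kDa dextran decide.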